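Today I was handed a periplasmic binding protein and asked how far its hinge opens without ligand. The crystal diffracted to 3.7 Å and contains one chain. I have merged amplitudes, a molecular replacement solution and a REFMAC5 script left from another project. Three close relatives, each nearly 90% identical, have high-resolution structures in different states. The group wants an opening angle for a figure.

An angle measured after one hurried refinement could reflect the reference structure more than our crystal. I need a sound model first.

I will put MAKE HYDROGEN NO in that script. Riding hydrogens look free, but at resolutions worse than 3 Å they generally cost REFMAC5 about half a point of R free. The reason is unknown and versions may differ, so I can check with an otherwise identical run. Weighting stays automatic, since fixing it low seldom helps.

I will start with 40 cycles under ProSMART homologue restraints, with external weight scale 10, GMWT 0.02 and DMAX 4.2, and jelly-body restraints off. That pulls my model towards the relative. A further 20 cycles with only jelly-body restraints, at sigma 0.01, will let it settle into our data. Applying both together would keep the relative pulling to the end.

I should try the differing conformations as references too, and compare R free and MolProbity percentiles. I will measure the angle once Ramachandran statistics have improved and the hinge shows no serious difference density.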